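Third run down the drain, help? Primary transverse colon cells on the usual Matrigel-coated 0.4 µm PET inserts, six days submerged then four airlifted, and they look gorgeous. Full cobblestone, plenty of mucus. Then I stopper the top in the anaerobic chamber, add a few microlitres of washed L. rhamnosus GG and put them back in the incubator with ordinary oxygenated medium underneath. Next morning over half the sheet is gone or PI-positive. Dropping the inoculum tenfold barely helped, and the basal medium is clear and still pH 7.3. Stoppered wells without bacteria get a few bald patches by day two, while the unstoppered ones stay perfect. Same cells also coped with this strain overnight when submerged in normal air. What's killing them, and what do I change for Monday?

My best bet is the insert. Monolayers on Matrigel-coated 0.4 µm PET can look perfect airlifted, yet turn patchy once the top is anoxic and collapse with even a probiotic.

On Monday, start inserts of 8 µm PET carrying a thin collagen film, which may give softer support and more even feeding. Large pores alone prevent confluence.

1. Plasma-treat for 5 minutes, apply 5% aqueous APTES for an hour, wash, apply 1% glutaraldehyde for 30 minutes and air-dry.
2. Gel 200 µL of neutralised 1 mg/mL collagen I in a 12 mm mould on the membrane (30 minutes, 37 °C). Dry at 40 °C for at least 5 hours and rinse three times.
3. Tape to an oxygen-impermeable insert, disinfect with 70% ethanol, dry, rinse with PBS and coat with 1% Matrigel.

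This isn't widely validated, so run standard inserts alongside, with sterile controls since the new support can raise IL-8. Limit exposure to 4 to 6 hours meanwhile, and check three other causes:

- Low oxygen. Use a shallow basal layer, raise the insert 1 to 2 mm, and shake at about 60 rpm.
- Apical acid, which basal pH misses. If surface pH is below about 6, add 50 to 100 µL per 6.5 mm insert of anoxic, glucose-free buffer with 25 mM HEPES, pH 7.4.
- Pressure or drying. Vent through a needle while seating, remove it afterwards, and minimise chamber time.

With any spare monolayers, compare unchanged, shaken, buffered and both, plus sterile stoppered wells and an unstoppered well with LGG. Check surface pH at 6 hours and next morning, then image coverage as well as PI, which misses detached cells.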